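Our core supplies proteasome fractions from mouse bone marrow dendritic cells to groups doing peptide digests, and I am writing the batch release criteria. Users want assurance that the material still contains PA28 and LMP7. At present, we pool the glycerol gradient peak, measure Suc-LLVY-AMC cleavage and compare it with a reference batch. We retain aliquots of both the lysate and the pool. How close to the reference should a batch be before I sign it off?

Probe every batch's lysate and pool for PA28β and LMP7, and certify their presence from the bands. Matching the reference activity guarantees neither protein. In macrophages, the peak can stay nearly normal without PA28, and there is no agreement on whether LMP7 loss weakens, preserves or strengthens cleavage, or why findings differ.

Dendritic cells may behave differently, so prepare replicate batches from wild-type mice and both knockouts. Compare their differences with your batch variation to learn what, if anything, an activity limit can tell users about composition.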